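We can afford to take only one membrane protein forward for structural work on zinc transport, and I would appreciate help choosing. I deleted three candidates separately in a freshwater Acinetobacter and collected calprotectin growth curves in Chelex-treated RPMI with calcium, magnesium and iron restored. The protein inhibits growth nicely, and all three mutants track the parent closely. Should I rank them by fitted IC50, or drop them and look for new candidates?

Ranking these curves could select a protein on noise, and dropping the candidates could discard a real zinc transporter. Calprotectin sequesters manganese as well as zinc. Your parent may be starved of manganese, in which case intact zinc uptake gives it little advantage.

Before choosing, repeat the full 0–400 µg/mL series with MnCl₂ at 25 µM in the wells and zinc omitted. Base the decision on this condition. Even the highest dose can tie up only about 17 µM manganese, leaving zinc as the limiting metal.

Begin with a small trial of tolerance, doses and timing, because this has not worked consistently in every lab. Add minimal zinc only if a strain cannot grow in the new medium without calprotectin.

Alongside, run wells with neither metal, 25 µM zinc, and both. Review the raw traces, scale the 10–12 hour readings to each strain's matching calprotectin-free control, and accept IC50 values only from converged fits.

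Advance a candidate whose deletion falls behind with manganese alone and recovers with zinc. Before committing funds, require sensitivity to 10–25 µM TPEN in rich medium, reversed by zinc and by complementation.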